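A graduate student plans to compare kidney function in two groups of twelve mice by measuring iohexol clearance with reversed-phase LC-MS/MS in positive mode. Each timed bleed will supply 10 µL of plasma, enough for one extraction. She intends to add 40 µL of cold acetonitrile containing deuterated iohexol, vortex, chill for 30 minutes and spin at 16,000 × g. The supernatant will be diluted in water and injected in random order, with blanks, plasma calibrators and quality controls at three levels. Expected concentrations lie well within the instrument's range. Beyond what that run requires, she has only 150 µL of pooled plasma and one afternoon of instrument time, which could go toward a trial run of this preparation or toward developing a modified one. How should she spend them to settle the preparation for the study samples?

Iohexol is small, very polar and barely bound to plasma proteins, which makes it a good candidate for simple protein precipitation. Four volumes of acetonitrile should remove most of the protein, and the water supplied by the plasma should help keep iohexol dissolved. The question is whether any likely failure justifies developing something else.

Some iohexol could be trapped in the pellet. However, the deuterated standard arrives with the solvent and should suffer much the same loss, and there is little bound iohexol for it to equilibrate with. The calibrators are also made in plasma, so any consistent shortfall in recovery is built into the curve.

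A subtler concern is that mice with poorer kidneys accumulate metabolites that healthy plasma lacks. These could suppress ionization more in one group and imitate a change in clearance. Here we can see why an isotopic standard is so useful. It elutes with or very near the analyte, so both signals should fall together and preserve their ratio. Pooled plasma would, in any case, be a poor material for optimizing against interference peculiar to one group.

Injecting a supernatant rich in acetonitrile could distort an early peak on a reversed-phase column, but she already dilutes it in water, and a trial will show whether the dilution is sufficient. Random injection order keeps instrument drift from tracking the groups, blanks reveal carryover, and the expected concentrations give her no reason to seek more sensitivity.

Now consider the budget. Her 150 µL provides fifteen extractions at most. That is enough to see whether one method works, but too little to develop a second and show that it is better. Since each study sample can be extracted only once, a rehearsal has real value.

She should spend the afternoon on a trial of the preparation exactly as written. One plasma blank, one blank with internal standard, six calibrators and duplicate controls at three levels would use 140 µL. If the peaks are well shaped and the controls fall within about 15 percent of their nominal values, as is very likely, she should go ahead with the study samples.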